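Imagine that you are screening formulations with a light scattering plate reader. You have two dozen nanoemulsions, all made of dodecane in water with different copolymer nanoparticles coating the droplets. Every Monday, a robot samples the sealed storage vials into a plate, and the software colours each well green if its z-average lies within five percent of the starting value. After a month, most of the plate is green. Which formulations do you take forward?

You cannot tell from the colours yet. The plate reader, just like a cuvette instrument, collects light from all droplet sizes together. Dodecane slowly passes through water from small droplets to large ones, and the z-average can sit almost still while the distribution spreads or even develops a second population. Reading the plate again only makes that same average more precise.

So export the polydispersities and flag every well with a clear rise. Next, take your candidates to an analytical centrifuge, where bigger droplets cream faster and are separated before they are detected. Measure fresh preparations and follow them weekly, in replicate. Lay the volume-weighted cumulative curves on top of one another, and look above all at whether they get wider. Note the standard deviation, the mean and anything new at the coarse end. Advance the formulations that change least, judged against replicate scatter.

Some green wells may deserve their colour. We know this behaviour from only a few similar systems, and the full distributions will tell you about yours.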